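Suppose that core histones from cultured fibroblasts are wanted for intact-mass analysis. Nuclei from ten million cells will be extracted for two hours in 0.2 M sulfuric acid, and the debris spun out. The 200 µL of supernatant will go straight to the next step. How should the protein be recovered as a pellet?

The customary answer, acetone, puts protein in a solvent assumed to do only one thing. Reagents with a second reaction available can create forms that pass for the ones sought. A maleimide dye meant for a cysteine, for example, labels amines if that site is blocked and the incubation is long.

Acetone's unwanted modification of protein appears to be promoted by base. With histones eluted from gels into basic SDS buffer, it gives +98 Da satellites, probably through condensation products that attach to protein, and it can leave H1 undetectable. Those samples call for trichloroacetic acid.

This supernatant, however, is strongly acidic, and acetone precipitation is a long-established way to collect histones from such extracts. Add about eight volumes of cold acetone, leave overnight at −20 °C, and centrifuge. Rinse the pellet with cold acetone, let it dry in air, dissolve it in water, and desalt by reversed-phase chromatography before analysis, since leftover sulfate can form noncovalent adducts that also add 98 Da.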